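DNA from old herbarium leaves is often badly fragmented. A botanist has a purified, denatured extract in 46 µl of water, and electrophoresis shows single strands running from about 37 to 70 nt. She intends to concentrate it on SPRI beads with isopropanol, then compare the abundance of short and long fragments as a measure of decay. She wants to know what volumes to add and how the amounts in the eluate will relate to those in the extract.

Begin with what the eluate represents. For each length, eluted amount equals input multiplied by a recovery fraction r. A ratio between two lengths is therefore preserved only if their recoveries match.

One might expect a match in any alcohol-rich mixture. However, r rises steeply over a concentration range that depends on length. At 7.5% PEG, it reaches one-half near 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt. At 41%, equal amounts of 37 and 58 nt strands emerge at roughly one to seven. That is useful for separation, but would make these leaves seem better preserved than they are. The shortest wanted strand must set the concentration, here at least 51%.

Now derive the volumes. A bead suspension containing 20% PEG and 2.5 M NaCl must form 7.5/20 = 0.375 of the total V. Pure isopropanol forms Q/100, where Q is its final percentage. The sample X fills the remainder:

X = V − 0.375V − QV/100, so V = X/(0.625 − Q/100).

With X = 46 and Q = 51, V is 400 µl, requiring 150 µl of beads and 204 µl of isopropanol. Measure these accurately, bind, wash and elute.

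To retrieve more short material from the supernatant, solve again for 54.5% with the original X. V becomes 575 µl, calling for another 66 µl of beads and 109 µl of isopropanol. Leftover long strands bind too, while most strands near 20 nt still escape.

Inverting the first relation gives input = eluted amount/r, separately for each length. At 51%, r is roughly 0.8 for 37 nt, so obtaining 8 ng takes about 10 ng.

These values describe clean oligos with one bead formulation, and damaged DNA may differ. Measure recovery of individual length standards by fluorometry at 48%, 51% and 54%, then compare a mixture before and after by electrophoresis. Recalibrate for duplexes, RNA, modified strands or samples containing PEG.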